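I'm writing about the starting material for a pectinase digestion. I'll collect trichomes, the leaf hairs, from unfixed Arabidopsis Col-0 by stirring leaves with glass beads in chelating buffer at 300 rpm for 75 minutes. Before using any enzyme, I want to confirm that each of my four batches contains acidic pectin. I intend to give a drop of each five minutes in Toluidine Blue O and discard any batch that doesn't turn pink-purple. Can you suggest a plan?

Extend the stain to at least an hour, or you will throw away usable batches. Most gently stirred Col-0 trichomes are still clear or faint after five minutes in Toluidine Blue O, even though they contain acidic pectin. After an hour they are pink-purple. Five minutes suits trichomes released by brief vortexing, and the reason for the difference is unsettled.

Stir all four batches identically. Mix 20 µL of each suspension with 20 µL of dye, for which 0.02% (w/v) in water before mixing is a conventional starting strength. Leave the mixtures in the dark at room temperature, giving each the same time of 60 minutes or more. Then examine them under brightfield, looking for pink-purple in the hairs themselves and ignoring attached clumps.

If you want a second line of evidence, stain another drop with Ruthenium Red, which also detects pectin and needs no extra time after stirring. Start the blue stain before preparing your enzyme, and choose batches for digestion from the one-hour reading.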